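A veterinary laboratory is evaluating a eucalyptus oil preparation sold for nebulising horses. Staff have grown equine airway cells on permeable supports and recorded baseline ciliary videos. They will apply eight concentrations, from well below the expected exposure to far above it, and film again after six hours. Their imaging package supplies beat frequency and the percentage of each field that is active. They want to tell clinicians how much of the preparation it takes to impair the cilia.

Question 1. Why is it unsafe to fit every video that shows plenty of activity?

The strongest treatments may kill the cells, and dead tissue does not always give a still image. Active area can rebound and frequency can even rise, possibly from moving fragments or detached ciliated cells. Both are computed from the same fluctuations, so they can mislead together and flatten or reverse the dose response. Survival has to be established by other assays first.

Question 2. How should staff decide which cultures survived?

For each culture, they collect basolateral medium for lactate dehydrogenase (LDH), film, wash, measure transepithelial resistance and perform a resazurin assay. They also fix representative cultures for histology. Using vehicle controls from the same horse and run, they compute viability as 100 × (sample − blank)/(vehicle − blank).

A culture counts as destroyed if its viability is low and high LDH, barrier collapse or histological cell loss supports that finding. Staff begin with a 50% cutoff, check it against pilot histology and hold it fixed thereafter. Neither resistance nor LDH is decisive alone. Barriers can fail and recover, and mildly stressed cells can give extra resazurin signal, so the assays are interpreted jointly.

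Question 3. What gets fitted, and how is the answer checked?

Destroyed cultures are barred from both the frequency and area fits. They appear under a different symbol and are counted as cytotoxic at their dose. Survivors all supply area values, including very low ones, which reveal impaired cilia. They supply a frequency only if area is above the noise floor and someone confirms beating by eye. Other frequencies are recorded as not quantifiable. With too few usable doses, staff state the highest no-effect and lowest effect doses.

The rule rests on sparse evidence from surfactant-treated bronchial cultures and needs local verification. Staff should plot each readout against viability, view any high-dose resurgence, and refit at 30%, at 70% and with nothing excluded. They should also compare the effect dose with those for LDH and resistance, since damage can occur while frequency is unchanged.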